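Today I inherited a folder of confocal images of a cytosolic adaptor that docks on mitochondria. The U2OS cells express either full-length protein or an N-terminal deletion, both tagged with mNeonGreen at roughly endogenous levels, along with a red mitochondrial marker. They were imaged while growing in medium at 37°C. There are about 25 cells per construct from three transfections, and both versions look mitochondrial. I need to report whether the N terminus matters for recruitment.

These cells were alive on the microscope, which settles how I can read them. With an adaptor like this, I would distrust matching patterns after fixation and permeabilization. Soluble protein can wash away and leave a feeble bound pool looking convincing, or real binding can be lost. Those effects vary between proteins and labs, so anyone moving this assay to fixed coverslips should check each construct both ways. Here nothing was fixed or extracted, and both pools are in the picture.

I can go ahead with the ordinary analysis on the files I have. After confirming that the mitochondria aren't saturated, I'll subtract background, make masks from the red channel with one rule, and outline each cell. Then I'll divide the summed green signal in the mitochondrial mask by that in the whole cell and compare constructs across transfections.

If the shares agree closely, I'll report that the N terminus is dispensable for efficient recruitment in these cells. Whether the shortened adaptor still works is a separate question.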